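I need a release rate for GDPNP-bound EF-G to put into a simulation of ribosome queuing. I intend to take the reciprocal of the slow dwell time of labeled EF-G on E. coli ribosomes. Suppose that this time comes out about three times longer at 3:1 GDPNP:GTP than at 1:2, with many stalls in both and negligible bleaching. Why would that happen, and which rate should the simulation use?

EF-G's escape from a stall depends on the free nucleotide mixture, so more analog relative to GTP can prolong stalls severalfold. The likely explanation is that GDPNP slowly leaves the bound factor and GTP enters and is hydrolyzed, but your dwell times would not prove that.

First check the fitting by fixing normal release from GTP-only data and comparing shared with separate stall lifetimes. If the shift survives, no single intrinsic rate describes these stalls. Use 1/τ measured in the mixture you are simulating, and state both nucleotide concentrations beside it.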